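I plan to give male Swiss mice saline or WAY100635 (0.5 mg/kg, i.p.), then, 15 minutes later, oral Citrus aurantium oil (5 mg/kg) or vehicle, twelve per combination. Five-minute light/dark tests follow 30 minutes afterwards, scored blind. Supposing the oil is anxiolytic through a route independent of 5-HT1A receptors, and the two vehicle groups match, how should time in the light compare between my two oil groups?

WAY100635 is a selective 5-HT1A antagonist with essentially no agonist activity at that receptor, and at 0.5 mg/kg it should block it throughout your test. Could it cancel any anxiolytic, whatever the mechanism? That would most plausibly require it to raise anxiety or impair movement, either of which should also shift the antagonist-plus-vehicle group. Your vehicle groups match, so there is little reason to expect it.

Your two oil groups should therefore spend about the same time in the light, both more than their vehicle controls. In a two-way analysis, expect a main effect of oil, with no appreciable effect of pretreatment and no interaction.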